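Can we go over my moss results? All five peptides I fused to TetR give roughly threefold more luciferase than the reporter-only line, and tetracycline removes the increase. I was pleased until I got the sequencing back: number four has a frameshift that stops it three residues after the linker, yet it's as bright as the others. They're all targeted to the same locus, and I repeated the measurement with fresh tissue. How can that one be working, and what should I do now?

Number four probably isn't working as a peptide fusion. It is effectively your TetR-only control, and it suggests that the threefold increase comes from something all five constructs share. Tetracycline reversal fits a need for TetR binding, but doesn't show that the peptides contribute. For now, you have no evidence that any of them adds activity.

My best bet is that TetR plus the linker raises expression, either by altering chromatin at the operators or because the linker, tag or localisation signal activates weakly, particularly if it is acidic. Next is a baseline difference, since the reporter-only line lacks the insertion and may have a different reporter copy number or growth history. Reversal argues against that, provided tetracycline doesn't also dim the reporter-only line. A mix-up is less likely but easy to exclude: if you sequenced only the plasmid, amplify and sequence the insert from the actual moss line, and check the trace. I wouldn't pursue readthrough or the three leftover residues, since neither readily explains five equal signals.

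This week, measure all the lines, including reporter-only, with and without tetracycline, using protonemata of the same age and normalising to total protein. If reporter-only drops by a similar factor, the drug is affecting the tissue or assay. If it stays flat while the others fall to its level, the effect depends on TetR. Use fresh tetracycline, as it degrades in light.

Then build TetR alone, TetR plus linker, and TetR-VP16 at the same locus, with about three independent lines each, checked for copy number because moss often integrates tandem arrays. The first two separate TetR from the linker, and VP16 shows whether the reporter can exceed threefold. Transient protoplast assays would give you a quicker preview.

If VP16 is much brighter, your peptides are inactive or poorly expressed here, so run a TetR western before dropping them or trying tandem copies. If it also gives threefold, suspect the reporter and try a different minimal promoter or more operators. Keep number four as your baseline meanwhile.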